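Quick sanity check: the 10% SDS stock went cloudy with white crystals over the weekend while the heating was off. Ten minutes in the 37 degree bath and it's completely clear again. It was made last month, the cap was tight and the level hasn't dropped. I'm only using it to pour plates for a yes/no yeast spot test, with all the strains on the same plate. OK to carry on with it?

Yes, carry on. SDS comes out of solution in a cold room, typically below about 15 degrees, and redissolves unchanged on warming. A month-old stock that clears completely and hasn't lost volume is still 10%.

Invert the bottle gently several times before measuring, since crystals that settled can leave a concentrated layer at the bottom. Add the SDS after autoclaving, once the agar has cooled to about 55 degrees, and swirl slowly to limit foam. Each 1 mL of stock per litre gives 0.01%. Pour a few plates without SDS from the same batch as your growth control, and let the surfaces dry well, because spots spread more readily on detergent plates.

Keep the stock at room temperature, and just warm it again if the crystals return.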